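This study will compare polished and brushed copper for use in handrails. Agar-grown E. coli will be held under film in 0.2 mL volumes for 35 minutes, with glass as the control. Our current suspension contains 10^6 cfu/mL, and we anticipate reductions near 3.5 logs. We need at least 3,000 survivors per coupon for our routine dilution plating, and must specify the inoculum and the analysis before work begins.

The outcome will be R = log10(glass count / copper count) at equal incubation times. Agar pre-culture, suspension in 1/500 nutrient broth and contact time will be fixed. Growth method and time affect R much more than density does, with liquid-grown cells being harder to kill.

The inoculum will follow from survivors = density × volume × 10^(−R). At 10^8 cfu/mL, we expect about 6,000 survivors. We will apply no correction for copper binding by cells, because it can greatly underestimate killing on the metal, where R tends to hold steady from 10^5 to 10^9 cfu/mL.

That assumption has limited support, and results elsewhere are mixed. Each finish will therefore be tested concurrently at 10^6, 10^7 and 10^8 cfu/mL with four independent cultures. We will regress R on log10 density and accept constancy if the slope's 95% confidence interval lies within ±0.25. Otherwise, conclusions will be specific to each density. Coupons without survivors will enter as lower bounds.

Finishes will be compared within runs, after confirming that recovery stops killing. The raised inoculum will be declared as a modification.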